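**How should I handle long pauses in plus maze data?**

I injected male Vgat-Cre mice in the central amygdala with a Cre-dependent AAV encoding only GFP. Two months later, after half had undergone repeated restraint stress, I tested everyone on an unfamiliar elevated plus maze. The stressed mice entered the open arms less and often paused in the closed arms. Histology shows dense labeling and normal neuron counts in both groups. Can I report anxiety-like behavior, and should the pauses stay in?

**Best answer**

Leave the pauses in and use the standard analysis.

Pauses would need a different approach if you had killed those GABAergic neurons. Their chronic loss from the central amygdala or BNST can make mice epileptic over one to two months, and a new environment may set off seizures. Stillness can then be ictal or postictal, and interpreting it takes video with EEG during the test. Your vector only expresses GFP, and your counts confirm that the neurons are still there. That cause is absent, so it gives you no reason to implant electrodes.

I would proceed as follows.

1. Score the videos blind to stress condition, using one definition of an entry, such as all four paws inside an arm. Analyze the same duration for every mouse.
2. Apply only your planned exclusions, such as failed tracking. Pausing in a sheltered arm is part of the behavior you set out to measure, and removing it would bias the result.
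3. Calculate percent open-arm time as 100 × open time / (open time + closed time). Calculate percent open entries the same way, and report center time separately.
4. Examine closed-arm entries and distance traveled as measures of general activity. Open-arm avoidance with similar closed-arm entries supports an anxiety-like reading. If all movement falls, say that lower activity may contribute.
5. Compare groups with the mouse as the unit, using Welch's t test or a suitable rank test. If stress was assigned by cage, account for cage in the model. Show individual values and the effect size with its confidence interval.

Both groups had the same surgery and vector, so those are already controlled. If open-arm avoidance holds up after the activity check, you can report that repeated restraint increased anxiety-like behavior on the elevated plus maze.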